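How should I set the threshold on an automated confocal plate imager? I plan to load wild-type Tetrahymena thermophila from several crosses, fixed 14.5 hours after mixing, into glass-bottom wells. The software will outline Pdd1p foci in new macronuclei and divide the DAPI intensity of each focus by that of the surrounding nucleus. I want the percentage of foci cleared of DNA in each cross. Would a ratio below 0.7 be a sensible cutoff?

Your masks will select Pdd1p bodies at 14.5 hours, just when these structures stain weakly with DAPI despite having DNA inside. The software would count DNA-containing foci as cleared in well after well, and moving the cutoff cannot repair that. The same bodies stain intensely with an anti-DNA antibody, so the essential change is the channel you score.

1. Bring fixation forward to about 14 hours if you can. Most exconjugants lose Pdd1p staining by 15 hours, although some bodies last until 16.

2. Stain for Pdd1p and with an anti-DNA antibody, using distinguishable fluorophores. Keep DAPI for outlining whole nuclei.

3. Reserve one well for DNase treatment and another for omitting the anti-DNA antibody. The signal should vanish in both. Track down anything left over before interpreting the plate. Do this on a pilot plate, since the staining pattern is not established for every fixation or antibody.

4. Segment discrete foci on Pdd1p alone, so that DNA staining has no say in which objects are counted.

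5. Subtract background, then divide the mean anti-DNA intensity in each focus by the mean in the rest of that new macronucleus. Call the result relative staining. A ratio of two does not demonstrate twice the DNA concentration, because the antibody might favor DNA that is cut or exposed during elimination.

6. For independent support, hybridize a parallel 14-hour sample with a Cy3-labeled probe for the eliminated element Tlr1, then immunostain for Pdd1p. Tlr1 lies within the bodies at that time. Overlap demonstrates that the element is there, without measuring total DNA or revealing whether it has been excised.

Delete the 0.7 rule from the pipeline, and compare the crosses by their fraction of antibody-positive foci and their relative antibody staining.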